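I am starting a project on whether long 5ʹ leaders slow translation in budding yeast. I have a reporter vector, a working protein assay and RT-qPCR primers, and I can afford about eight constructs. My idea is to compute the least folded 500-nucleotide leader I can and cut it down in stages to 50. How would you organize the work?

Write motif exclusions into the design before you optimize anything. Avoiding base pairs skews composition and can load a leader with short cytosine-rich motifs that repress initiation. Your longer constructs would inherit more of them, which could inflate the apparent cost of length severalfold. Reject any candidate containing a known repressive motif or an upstream start codon, including in the fixed ends and junctions. With no list available, reject adjacent cytosines. That covers the implicated motifs, but has not been tested as a design rule.

Next, lock the start codon context and about 45 nucleotides at the cap, roughly what the initiation complex covers. Vary only the middle, since trimming the cap end may alter recruitment. It is unclear how much each precaution contributes, so take both.

Evolve the longest leader through rounds of mutation and selection, penalizing pairing and rewarding variety among short subsequences. Use partition function probabilities for the entire mRNA, including the coding region and 3ʹ UTR. Stop when the leader is almost wholly unpaired, and recheck each shorter version.

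List composition and motif counts for every length. Expected copies are roughly length times the product of the motif's base frequencies, so even steady composition allows accumulation. Count adenine-rich tracts too, as their mild stimulation could conceal a cost.

Reserve two constructs for controls. Make one an independent design at an existing length, about as similar to the original as shuffled copies are, which may exceed 50% identity. Agreement argues against quirks, though not against shared design biases. Give the other a stable 20-base-pair hairpin far from the cap, which should lower output around tenfold or more if initiation requires scanning.

Finally, verify transcript starts and plot protein per mRNA. About twofold loss is a provisional expectation under normal growth. For a much steeper fall, plateau or rebound, search the added segments for motifs and redesign them at constant length. A shallow curve suggests that scanning is not limiting, without revealing what drives it.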